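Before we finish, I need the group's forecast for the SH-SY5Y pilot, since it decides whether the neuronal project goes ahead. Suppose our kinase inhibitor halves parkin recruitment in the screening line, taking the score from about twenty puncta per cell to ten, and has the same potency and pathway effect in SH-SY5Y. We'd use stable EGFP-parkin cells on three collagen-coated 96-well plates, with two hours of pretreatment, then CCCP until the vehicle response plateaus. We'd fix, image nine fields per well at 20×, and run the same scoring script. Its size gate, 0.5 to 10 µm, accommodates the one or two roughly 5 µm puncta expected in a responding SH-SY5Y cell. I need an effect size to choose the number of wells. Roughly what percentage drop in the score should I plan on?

The tempting forecast is 50%, but that requires puncta number to track recruitment in the same way in both lines. Weaker drug action is excluded by the premise. The size gate admits the expected objects, and collagen, fixation and imaging are shared by treated and vehicle wells, so none of these gives a reason to change the estimate.

The objects being counted do differ. With twenty separate puncta, reduced recruitment can remove some or push them below detection, giving a graded count. One or two 5 µm objects are most plausibly clusters of many parkin-coated mitochondria. Halving the parkin on such a cluster should leave a dimmer or smaller object that still counts as one. Even halving its area would only reduce its diameter to about 3.5 µm, well inside the gate. In SH-SY5Y, the score would therefore mostly report whether a cell responded at all.

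A large drop could still occur if the inhibitor abolished recruitment in half the cells, or if the clusters barely exceeded the intensity threshold. The screening average cannot exclude the first possibility, but nothing stated points to it, and large clusters at plateau should be comfortably detectable. Waiting for the plateau also gives slowed cells time to become positive. There is even a risk that incomplete clustering would split one object into several and raise the score.

The planning figure should be roughly 0%, with a drop of around 10% plausible as a matter of judgment, even though the inhibitor works. Confidence is fairly high that the drop will fall well short of 50%, and lower on its exact size. Extra wells are unlikely to rescue this count, so it should not decide the project. Instead, measure the fraction of each cell's EGFP signal within puncta, using unsaturated images, and set the well number from that readout on the first plate.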